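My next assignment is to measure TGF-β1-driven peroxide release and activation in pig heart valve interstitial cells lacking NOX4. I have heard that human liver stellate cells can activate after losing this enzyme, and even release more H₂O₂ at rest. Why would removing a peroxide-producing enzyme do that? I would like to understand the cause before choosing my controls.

I should compare absolute peroxide rates and transiently knock down any remaining oxidase, since those controls work whatever the explanation.

Part of the answer is established. In the human stellate cultures, NOX1 carries activation although its expression stays level, and depleting both enzymes removes essentially all induction. The higher resting H₂O₂ is less well understood, and is known only in pooled CRISPR-edited hTERT-HSC. The shared subunit p22phox increases strongly there and might boost NOX1. But ordinary NOX1 activity could be enough, with the baseline reflecting adaptation, off-target edits or slower peroxide removal.

Laboratories do not all see the same thing, and pig valve cells are a different system, so I have to check mine. I will express H₂O₂ per mg protein per hour, since fold changes would hide a shifted baseline. I will also identify the oxidases present and silence them in both genotypes, with scrambled controls and blots to verify depletion, before measuring markers with and without TGF-β1. I will credit a second oxidase only if losing it alongside NOX4 impairs activation.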